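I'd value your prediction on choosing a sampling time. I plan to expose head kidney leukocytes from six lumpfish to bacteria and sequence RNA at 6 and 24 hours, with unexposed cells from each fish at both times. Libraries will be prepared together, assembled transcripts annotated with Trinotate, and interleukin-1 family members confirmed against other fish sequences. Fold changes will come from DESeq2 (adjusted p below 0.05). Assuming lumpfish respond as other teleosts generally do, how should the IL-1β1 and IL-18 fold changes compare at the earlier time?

Before meeting any bacteria, a head kidney leukocyte is pulled from its tissue, centrifuged and settled into unfamiliar medium. That handling can itself induce IL-1β, raising the control baseline and shrinking the fold change. To erase the response, however, it would have to drive transcription close to its maximum, which ordinary isolation rarely does. The time-matched cells from each fish share the same history.

Once bacteria arrive, the cell's receptors activate NF-κB within minutes. IL-1β transcripts climb from a low baseline over the next few hours, and with the stimulus still present they should remain abundant at six hours. IL-18 is generally expressed constitutively and controlled substantially through processing of its precursor protein, so the same cell makes little extra IL-18 message.

The measurement could also distort the comparison. Assembly may merge or split related transcripts, and low control counts make large ratios imprecise. Yet IL-1β1 and IL-18 are too divergent to share reads, their identities are being checked, and length and sequence biases largely cancel when each gene is compared with itself in libraries prepared together. Any remaining error is unlikely to approach the expected gap of tenfold or more.

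At six hours, IL-1β1 should therefore show much the larger fold change, roughly tens to hundreds of times control and clearly significant. IL-18 should stay near baseline, roughly within twofold in either direction, and may not reach significance. Six hours is a sound choice for capturing the IL-1β1 response, with 24 hours showing whether it persists or subsides.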